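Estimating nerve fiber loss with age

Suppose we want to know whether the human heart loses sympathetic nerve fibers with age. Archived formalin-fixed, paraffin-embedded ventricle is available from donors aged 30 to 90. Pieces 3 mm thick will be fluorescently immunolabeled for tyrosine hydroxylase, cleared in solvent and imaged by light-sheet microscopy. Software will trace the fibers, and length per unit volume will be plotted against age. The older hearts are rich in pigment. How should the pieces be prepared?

Tracing requires bright fibers against dim pigment. In thick archival human tissue prepared for solvent clearing, copper sulfate applied after immunolabeling suppresses the specific signal, so the customary thin-section order risks underestimating fiber length. Applied beforehand, it largely removes autofluorescence and preserves the signal. After bleaching, give three hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, wash thoroughly, then label. Results differ between laboratories, so compare copper before, after and omitted on identically imaged spare pieces. Expect pretreatment to give the best contrast and, if it does, use it for every donor.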